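**A change of food can expose a hidden mutation**

When you validate a mutant on one diet and assay it on another, a nearly silent background mutation can become severe. This happens in *C. elegans* moved from *E. coli* OP50 to HT115, the strain used for feeding RNAi. The *lev-1* deletion stock RB2355 is severely delayed in development on HT115 but not on OP50, with no RNAi involved. Yet a CRISPR *lev-1* deletion grows normally on HT115. If you only confirmed the listed allele by PCR and checked growth on OP50, you could blame the wrong gene.

**Why RB2355 slows on HT115**

The stock is delayed because it also carries a mutation in the copper importer gene *chca-1*. Worms lacking this gene are only slightly slow on OP50. On HT115 they need about four days from egg to mid-L4 at 20°C, because they run short of copper.

**Validate on the assay food**

Time egg to mid-L4 for your stock and wild type, side by side on OP50 and on your actual empty-vector HT115 plates. Keep the HT115 pure, since mixing in just 1% OP50 lessens the *chca-1* delay.

If the stock shows extra delay on HT115, test an independent null allele of the listed gene there. If that grows normally and your allele is also a null, suspect the stock's background. Test genotyped outcrossed lines on HT115 too: delay in a line that has lost the listed allele points to a second mutation.

To check for copper shortage, add 10 µM CuCl2 to the HT115 diet, which fully rescues the *chca-1* delay. Rescue in another stock would suggest a copper problem without identifying the gene.

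**Other diets and other stocks**

The *chca-1* delay also appears on BW25113, a K-12 strain like HT115, and eases on BL21, a B strain like OP50, so check other food changes too. Don't assume that such mutations are common, or that copper explains other cases.

**When to trust the listed gene**

A line validated and assayed on the same food needs only ordinary background controls. A diet-dependent phenotype belongs to the intended gene when independent alleles share it and a wild-type copy rescues it.

If your stock shows no extra delay on the assay plates, go ahead, though this clears only its growth. If it is delayed and the independent null is not, use an outcrossed line that keeps your allele and grows normally on pure HT115, or use that null if you only need loss of function.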